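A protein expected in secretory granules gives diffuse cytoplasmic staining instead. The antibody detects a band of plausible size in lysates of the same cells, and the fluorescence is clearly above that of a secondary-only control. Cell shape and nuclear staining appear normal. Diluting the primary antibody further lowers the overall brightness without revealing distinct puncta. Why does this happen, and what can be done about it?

Most likely, the antibody is not reaching or recognising the granule protein, leaving nonspecific staining. A blot tests denatured protein, and a secondary-only control cannot reveal background from the primary.

1. Dense packing or crosslinking may hide the epitope. Try citrate retrieval at 95°C for ten minutes, or cold methanol fixation.
2. The primary may bind something else. If the signal survives knockdown, change antibody.
3. Granule contents may have leaked. Fix promptly in 4% formaldehyde for 20 minutes and permeabilise gently with 0.1% saponin.

The quickest check is confocal co-staining for an established granule cargo, such as chromogranin A. Crisp marker puncta implicate your antibody or its epitope, whereas a diffuse marker suggests poor preservation or few granules. Fractionation and blotting can settle the location if staining remains ambiguous.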